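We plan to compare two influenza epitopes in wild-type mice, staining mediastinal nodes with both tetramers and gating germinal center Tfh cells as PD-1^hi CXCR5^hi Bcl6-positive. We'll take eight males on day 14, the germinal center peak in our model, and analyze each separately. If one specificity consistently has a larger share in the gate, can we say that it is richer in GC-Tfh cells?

Your claim rests on markers standing for an identity, which fails when they are carried into a setting where something else bears them. The supposedly nuclear protein c-Jun, for example, also resides in the mitochondria of some cells, making clean mitochondrial preparations look contaminated.

For your gate, the troublesome setting is a node that has yet to form germinal centers. Around days 6–7, it can hold cells with merely intermediate Bcl6, inflating the GC-Tfh count. Reports are mixed, so anyone sampling that early should check Bcl6 intensity and whether centers exist.

You are sampling only at your established peak, when this gate does describe the mature, Bcl6-rich population. Go ahead with it, compare the two shares within each mouse, and read a consistent difference as greater GC-Tfh representation for that specificity on day 14.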